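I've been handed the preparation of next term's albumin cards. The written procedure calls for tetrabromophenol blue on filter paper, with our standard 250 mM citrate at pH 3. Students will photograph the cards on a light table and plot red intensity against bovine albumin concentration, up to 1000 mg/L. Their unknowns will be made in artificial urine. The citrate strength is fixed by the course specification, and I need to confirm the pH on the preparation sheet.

If these unknowns were in saline, I'd change the sheet to pH 4. There the calibration comes out two to three times steeper than at pH 3, and staying with the old value would waste signal.

But they're in artificial urine, which is buffered. With 250 mM citrate at pH 4, it reads falsely high, so the students would get stronger colours and wrong answers. Using pH 4 in this liquid takes 500 mM citrate, which the specification rules out and which can still leave errors of up to about 40%. At pH 3, artificial urine gives a slope like that of saline. The written procedure is the right one for this class.

I'll deposit the citrate and dye separately and dry the cards as usual. Since a matching slope doesn't prove accuracy, I'll include artificial urine spiked at 300 and 750 mg/L as known controls. There is nothing to change in the recipe, so I'm signing off the sheet at 250 mM citrate, pH 3.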